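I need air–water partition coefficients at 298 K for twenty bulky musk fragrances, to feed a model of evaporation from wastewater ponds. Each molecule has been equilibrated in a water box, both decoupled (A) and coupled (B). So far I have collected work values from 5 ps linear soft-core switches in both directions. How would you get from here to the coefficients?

The air-to-water concentration ratio is exp(ΔG_hydration/kT), so secure ΔG first. Rapid linear insertion evicts water late, wasting work. Keep soft cores and switch using enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)]

From the end-state means μ and standard deviations σ of U_B − U_A, build E = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Negative s steers delayed configurations toward E, clearing the cavity sooner. Verify that dissipation drops below that of your existing runs. With offset changes counted as work, ΔG is the Bennett estimate plus E(1).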